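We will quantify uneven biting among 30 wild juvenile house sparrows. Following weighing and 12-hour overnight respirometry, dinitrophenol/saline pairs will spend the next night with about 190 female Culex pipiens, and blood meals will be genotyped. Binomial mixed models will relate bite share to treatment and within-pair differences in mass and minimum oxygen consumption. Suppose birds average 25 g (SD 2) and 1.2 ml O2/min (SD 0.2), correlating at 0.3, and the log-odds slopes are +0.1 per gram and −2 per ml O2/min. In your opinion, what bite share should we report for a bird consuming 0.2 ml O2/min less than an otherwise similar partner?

Let's start with whether we can separate oxygen consumption from mass, since heavier birds tend to consume more. At a correlation of 0.3, they share 9% of their variance. If the within-pair differences correlate similarly, we get a variance inflation factor of 1/0.91, or about 1.1, which widens standard errors by only 5%. We would need a correlation nearer 0.8 or 0.9 to worry that the opposing slopes came from an unstable fit, so we keep both terms.

Next we check that we aren't extrapolating. A gap of 0.2 ml O2/min is one standard deviation among birds, and differences within random pairs would have a standard deviation near 0.28, so this is an ordinary contrast.

Now we hold mass equal and set the treatment effect aside, which starts each bird at half the bites. Multiplying −2 by −0.2 gives log-odds of +0.4, hence odds of 1.49 and a share of 1.49/2.49.

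We should report about 60% of bites for the bird with the lower measured oxygen consumption, against 40% for its partner, adjusted for mass and treatment, with the model's confidence interval from the 15 pairs.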